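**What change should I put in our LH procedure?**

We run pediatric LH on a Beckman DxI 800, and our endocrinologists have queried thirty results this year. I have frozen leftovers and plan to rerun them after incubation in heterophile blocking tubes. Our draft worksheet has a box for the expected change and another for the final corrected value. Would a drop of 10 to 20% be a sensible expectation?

**Best answer:** No, plan for erratic increases. On this assay most sera barely shift, but a sizable minority can read 2 to 40 times higher, possibly because the blocker's mouse antibodies interact with the anti-mouse particles. Delete the corrected-value box. Run each serum, plus several interference-free controls, with and without treatment on both your DxI and a Roche Cobas, where treatment should change little. Inspect every treated/untreated ratio, because the median hides the jumps. A Beckman-only rise points to the tube. The evidence is narrow, so count how often yours jump.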